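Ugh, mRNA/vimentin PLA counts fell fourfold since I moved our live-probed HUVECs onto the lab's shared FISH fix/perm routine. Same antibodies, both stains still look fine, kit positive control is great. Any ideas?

The new fix/perm is very likely the cause, especially if it swapped methanol for formaldehyde, so I'd go back to your old routine for this assay. PLA needs two accessible epitopes within a few tens of nanometers, and that can be lost while both stains still look fine. The kit control only shows that the detection chemistry works.

Compare the two protocols for these differences, in this order:

- The fixative or its duration may have changed. FISH routines usually use about 4% formaldehyde, and even 1% can lower mRNA/vimentin PLA signal relative to methanol, possibly by masking epitopes. Cytoskeletal buffer is unlikely to rescue it. Your probes are already hybridized, so fix to suit vimentin. Restore the original, or try methanol for ten minutes, then acetone for two, both at minus 20°C, followed by three PBS washes. The probe should stay put, but confirm that its volume per cell holds up in your HUVECs.

- Permeabilization may now be 70% ethanol, often overnight, which can change antibody access and what stays in the cell. If you must keep PFA, follow it with 0.2% Triton for five minutes and stain the same day.

- Hybridization steps may have come along too. Formamide, heat or protease can loosen bound probes or damage epitopes. Drop them, since your probes have already hybridized in the live cells.

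The quickest test is one probe delivery split four ways: old routine, shared routine, old fix with new perm, and new fix with old perm. Add methanol/acetone if that wasn't your old routine. Run the PLA together, with an untagged-probe control for each, and see which step the loss follows, judging by dots per probe volume. On spare coverslips, stain for the tag itself and measure intensity at fixed exposure, because the probe's own fluorescence says nothing about whether the antibody can reach it.

If the old routine restores counts over a clean background, keep it. If it doesn't, try fresh fixative and antibody aliquots, and check the HUVEC passage and confluence. Should you have to use the shared routine, retitrate both primaries and rerun all comparison groups under it. Either way, don't pool counts across the two preparations or apply a fourfold correction, as the loss may differ between conditions.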